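**Testing drugs for effects on immunodominance**

A reporter gene is meant to tell bacteriologists whether a mutated signaling enzyme still works. However, a small remnant of activity can switch the reporter fully on, so badly damaged variants pass as normal until their reaction rates are measured directly.

Likewise, a Borrelia mutant that colonizes poorly can match its parent in immunodeficient mice, probably because both approach a maximum bacterial load. A smaller dose separates them. Both tests stop discriminating once the outcome can rise no further.

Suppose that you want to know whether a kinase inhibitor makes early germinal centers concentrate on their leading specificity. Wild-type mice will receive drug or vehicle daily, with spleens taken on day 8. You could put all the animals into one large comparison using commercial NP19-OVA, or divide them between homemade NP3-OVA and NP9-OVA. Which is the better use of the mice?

With NP19-OVA, NP dominance resembles the fully lit reporter or the maximal bacterial load. OVA binders are already below 2% of germinal center B cells, so an active drug could look inert even in large groups. Choose the pair. Unlike the infection example, this calls for lowering hapten density while keeping the dose.

1. Pilot each batch in untreated mice, giving 100 µg intraperitoneally, mixed 1:1 with alum.
2. Confirm that both populations are measurable, with OVA binders ahead under NP3-OVA and NP binders ahead under NP9-OVA.
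3. Give each conjugate to drug and vehicle groups, and stain for both specificities.
4. Compare the ratio of normally dominant to subdominant cells. A drug that sharpens dominance should raise it with both conjugates.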